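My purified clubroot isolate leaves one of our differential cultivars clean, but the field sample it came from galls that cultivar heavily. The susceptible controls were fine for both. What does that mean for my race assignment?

Your assignment holds for the isolate, but it doesn't describe the whole field. Most likely the field contains more than one race, and you purified one that can't attack that cultivar. This is common in clubroot, where even a single gall can hold several genotypes. Report the two results separately, naming the differential set and disease index cutoff, and treat that cultivar's resistance as unsafe in that field.

To confirm it, I would do the following:

1. Retest the isolate and field sample side by side on that cultivar and a susceptible control, using one seed lot and equally fresh inoculum at ten million spores per mL. Use three replicates of about twelve plants, scored at six weeks. This checks the main alternative, a difference in dose or conditions, since a very susceptible control can gall fully with weak inoculum.

2. Include the isolate at ten times that dose. If the cultivar stays clean, you can be confident that the isolate is avirulent on it. If it galls, the resistance is probably partial and dose dependent, so assign the race at the standard dose and note that reaction.

3. Extract spores from the galls that the field sample made on that cultivar, and run them across the full differential set. The cultivar has already enriched the virulent type for you, so heavy galling again, alongside a clean result for your isolate, is good evidence of a second race.

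4. If you need to name that race formally, purify isolates from those galls and type several. Grow fresh galls on susceptible canola, digest them with cellulase and pectolyase, and start each isolate from all the spores in one intact, washed cell. This establishes far more reliably than a single spore and is usually nearly pure, but check each with SNP markers that show both alleles in the parent population. If you don't need a formal name, report it as a population virulent on that cultivar.

Save those galls now, washed and frozen at minus 20°C, and keep some original field material too, because passage through a host can shift the mixture. If you're screening breeding lines for that field, include the virulent population, as your current isolate alone would pass lines that could fail there.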